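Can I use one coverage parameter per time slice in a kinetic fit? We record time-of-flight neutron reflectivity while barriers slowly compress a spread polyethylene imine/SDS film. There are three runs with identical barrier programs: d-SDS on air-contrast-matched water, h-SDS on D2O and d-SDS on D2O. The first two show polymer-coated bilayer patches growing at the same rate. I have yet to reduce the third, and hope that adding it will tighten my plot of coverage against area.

Test that constraint first. Your runs differ isotopically, which may change the patches themselves. Two contrasts can agree on roughly two-fifths coverage while d-SDS on D2O shows none, so one parameter could distort the whole plot.

Simulate each run from zero to above your highest coverage. Begin the third with only the monolayer and its bound polymer. Take out the bilayer's underlying polymer too, since it supplies most of the patch signal there.

Within each slice, tie chains, headgroups and bound polymer across runs, keeping chains and headgroups equimolar. Tie the deeper thicknesses as well, but let the bilayer and underlying polymer fractions vary by run, down to zero. Keep that freedom only if it clearly improves on tying everything, and try it before adjusting the bound polymer.

Check the total surfactant against your matched-water data at Q = 0.01–0.03 Å⁻¹, which vouch only for that composition. Report any zero as no extended structures resolved. The cause is unsettled, so repeat the compressions and follow each composition by ellipsometry.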